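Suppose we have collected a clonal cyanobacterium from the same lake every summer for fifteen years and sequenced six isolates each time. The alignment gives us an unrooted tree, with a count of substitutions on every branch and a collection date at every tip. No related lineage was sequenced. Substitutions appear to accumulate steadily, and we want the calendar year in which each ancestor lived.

A branch lasting t years at rate r gains a Poisson number of substitutions with mean rt. Every descendant inherits them, so root-to-tip distances share their random errors. Rooting by regression treats those errors as independent and can therefore choose wrongly, even under a perfect clock.

The independent quantities are the branch counts l, giving the likelihood L = ∏ exp(−rt)(rt)^l / l! over branches. Moving the root changes which durations are possible, so root, rate and dates must be fitted together. BactDating does this with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, taking branch lengths in substitutions.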